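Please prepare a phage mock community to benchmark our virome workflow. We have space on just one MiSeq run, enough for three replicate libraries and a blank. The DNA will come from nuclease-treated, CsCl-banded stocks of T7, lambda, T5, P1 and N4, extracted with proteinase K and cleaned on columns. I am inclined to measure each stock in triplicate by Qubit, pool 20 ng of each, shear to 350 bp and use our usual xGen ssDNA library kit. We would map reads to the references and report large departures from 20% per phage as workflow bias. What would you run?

Expecting 20% of reads per phage assumes that Qubit measures these DNAs alike and that equal masses are similarly available for library construction. That holds for ordinary double-stranded DNA, but some phages have single-stranded genomes or heavily modified bases that disturb dye binding and copying. T7, lambda, T5, P1 and N4 all have linear double-stranded genomes without such substitutions, and routine host methylation should not matter.

T5 gives me pause because one strand carries natural nicks, and the xGen kit denatures its input. However, a handful of major nicks across about 121 kb adds little to the roughly 350 breaks per genome introduced by shearing. I would expect very little extra loss as short fragments. Shearing likewise makes lambda's cohesive ends and P1's circular permutation unimportant. Reads from terminal repeats may map to two positions, but they still belong unambiguously to one phage.

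Genome lengths differ about threefold, which would matter if I were reporting genome copies. Read share follows mass, so 20 ng each does correspond to 20%. Nuclease treatment and CsCl banding should remove nearly all the free host DNA that could inflate a Qubit reading. P1 packages some host DNA, but normally too little to cause a large departure. Columns may recover the longer genomes less efficiently, yet I quantify after cleanup, so those losses will not alter the pool. One MiSeq run gives ample depth for under 400 kb of combined sequence. Small deviations could reflect quantification or pipetting, but I am fairly confident that large, reproducible ones would arise between shearing and mapping.

I would run it as planned, pooling 20 ng of each DNA after triplicate Qubit readings, shearing to 350 bp and sequencing three xGen libraries with the blank.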